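# Prion protein dried onto steel can survive proteinase K without a band shift

When prion-infected brain homogenate is dried onto stainless steel beads and digested there with proteinase K (PK), prion protein (PrP) survives as weaker immunoblot bands at the same positions as undigested PrP. Normal PrP on uninfected beads disappears. In free homogenate, resistant PrP is recognised by its shift to a core roughly 6–8 kDa smaller. Requiring that shift on steel makes real contamination look like failed digestion, although beads coated this way transmit disease to mice.

One untested explanation is that binding to steel shields the cleavage sites. Another is that drying packs aggregates into deposits that PK barely penetrates.

Either way, judge resistance by signal that persists on infected carriers while disappearing from matched uninfected carriers, and do not require a shift. This criterion distinguishes infected from uninfected beads, though it has not been formally compared with the usual one. Dry, wash and treat both sets identically, including with any cleaner under test. A working digestion uses 20 µL of phosphate-buffered saline containing 25 µg/mL PK, applied directly to the beads for 30 minutes at 37°C and 1,100 rpm.

When setting up a carrier assay, blot infected and uninfected carriers and both free homogenates, with and without PK, under your usual prion containment. Confirm that uninfected carriers give a strong signal that PK removes, and that infected homogenate shifts. If infected carriers keep unshifted bands, count them as resistant PrP. If they show only the shifted core, count that, but keep running uninfected controls. If they are blank, check coating and recovery before testing cleaners. This check detects the pattern without identifying its cause.

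The pattern is established for the mouse-adapted strain RML6, air-dried onto 316L steel beads, with the antibody POM1 and the digestion above. Other strains, surfaces, digestion conditions and real instruments could give either pattern. The blot's detection limit is unknown, and a blank lane does not prove that infectivity is gone.

Still expect the shift for undried homogenate digested in suspension. If that control fails to shift, or uninfected carriers keep their bands, treat the digestion as incomplete, adjust it and repeat. When both controls behave, count PrP that survives on infected carriers as residual contamination, whether or not it has shifted.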